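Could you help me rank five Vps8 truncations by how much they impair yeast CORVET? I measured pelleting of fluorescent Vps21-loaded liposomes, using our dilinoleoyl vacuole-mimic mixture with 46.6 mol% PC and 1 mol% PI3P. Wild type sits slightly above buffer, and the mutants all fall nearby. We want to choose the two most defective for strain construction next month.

Hold off on ranking, because your liposomes probably leave even wild type with little activity to lose. Yeast CORVET needs around 10 mol% PI3P to tether efficiently, ten times what you supplied. Remake them with 10 mol% PI3P and 37.6 mol% PC, leaving every other lipid unchanged. A simple dilinoleoyl PC/PE mixture fails even at that PI3P level. This figure is approximate and rests on limited evidence, so first confirm that wild type clearly exceeds buffer-only and Rab-free controls. Then compare all five truncations on that same batch.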